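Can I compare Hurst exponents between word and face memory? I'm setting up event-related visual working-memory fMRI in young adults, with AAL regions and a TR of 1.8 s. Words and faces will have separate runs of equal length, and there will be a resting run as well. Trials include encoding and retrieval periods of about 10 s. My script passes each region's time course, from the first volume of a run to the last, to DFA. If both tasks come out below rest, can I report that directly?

Yes, you can. The trouble with exponents in these experiments comes when someone cuts out the encoding or retrieval periods and joins them together. That generally raises H relative to the intact task run, which makes a comparison with uncut data misleading. Your script takes each run from its first volume to its last, so the trial phases never become separate pieces. You are comparing intact task with intact rest, and that comparison is unaffected.

Use ordinary DFA. Subtract the mean from each regional time course and form the cumulative sum. Split it into windows from both ends, remove a quadratic trend in each, and calculate the root mean square residual for each window length. Average these fluctuation functions across sessions for each region and condition, then fit the log-log slope over a common range.

Model condition with regions as random effects and show the regional values. If words and faces both fall below rest, report that H is lower during both tasks than at rest.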